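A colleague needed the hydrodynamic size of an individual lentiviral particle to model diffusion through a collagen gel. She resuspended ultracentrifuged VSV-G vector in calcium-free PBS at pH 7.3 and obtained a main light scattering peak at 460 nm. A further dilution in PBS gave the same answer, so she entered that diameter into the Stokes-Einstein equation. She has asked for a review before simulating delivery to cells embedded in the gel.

Her diameter probably describes clusters, which would make the single-particle diffusion coefficient three- to fivefold too low. These vectors can self-aggregate when serum protein is scarce, and the clusters survive dilution. She should titrate serum into several vector dilutions below pH 7.4, alongside virus-free controls, and watch for the large peak to shrink as serum per virion rises. Serum also scatters, so she should confirm that the signal now survives 0.2 µm filtration. The model should then use the state found in her actual delivery medium.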